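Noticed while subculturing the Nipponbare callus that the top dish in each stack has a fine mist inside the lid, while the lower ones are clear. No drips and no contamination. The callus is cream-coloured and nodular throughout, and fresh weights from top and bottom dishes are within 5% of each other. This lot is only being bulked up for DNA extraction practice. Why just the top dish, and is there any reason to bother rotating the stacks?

It's ordinary condensation, and there's no need to rotate the stacks for this lot.

The top lid is the only one exposed to the room or incubator air, so it runs slightly cooler than the medium beneath it, especially under a fan or when the temperature cycles down. Water evaporates from the agar and settles on that cooler surface. Each lower lid has another dish sitting on it, which keeps it at nearly the same temperature as its own medium, so it stays clear.

Cream, nodular callus is just what you want from Nipponbare, and a 5% difference in fresh weight is well within normal variation between dishes. It will make no difference to your DNA extraction.

If the mist gets in the way of seeing the callus, put a spare dish of uninoculated medium or water agar on top of each stack to take the temperature swings. That's also worth doing if it ever builds into drops that fall on the callus or run to the rim, where they can carry contamination in. Otherwise, keep subculturing as you are.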